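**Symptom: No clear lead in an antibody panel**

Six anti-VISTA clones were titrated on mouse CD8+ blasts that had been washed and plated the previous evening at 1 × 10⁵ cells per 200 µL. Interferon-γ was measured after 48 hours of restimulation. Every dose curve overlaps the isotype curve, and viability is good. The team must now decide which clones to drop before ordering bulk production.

Dropping clones now could discard working antibodies, because their target was probably gone before dosing. These wells held 0.5 × 10⁶ cells/mL. Mouse CD8+ blasts lose surface VISTA within 24 hours below roughly 3 × 10⁶/mL, although they keep it for 72 hours or more when dense. Activation itself does not require its loss.

**Remedy:** Rescreen with at least 6 × 10⁵ live cells per 200 µL in 96-well plates, during both the overnight rest and the restimulation. Use equal densities for all clones. Monitor viability, and exchange part of the medium as it yellows, keeping the volume fixed.

Stain for VISTA before plating, at dosing the next day and at harvest, against a knockout or isotype control. Use untreated companion wells, since the test clones may block the staining antibody. Count a flat curve against a clone only if those wells stayed positive.

Only one laboratory has established the threshold, so first check staining and survival at 0.5, 1, 2, 3 and 5 × 10⁶/mL.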